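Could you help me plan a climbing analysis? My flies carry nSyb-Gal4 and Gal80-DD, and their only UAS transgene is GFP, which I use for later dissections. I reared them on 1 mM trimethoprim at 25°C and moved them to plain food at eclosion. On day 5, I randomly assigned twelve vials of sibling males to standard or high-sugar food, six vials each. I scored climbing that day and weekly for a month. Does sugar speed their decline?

You can answer that with the flies and scores you have. Rearing this genotype at 25°C causes trouble when Gal4 drives something damaging, such as RNAi against an essential gene. Trimethoprim then gives incomplete repression, and developmental injury can be mistaken for adult decline. Your driver expresses only GFP. The treatment is a diet that began on day 5, after both groups had developed identically, so keep your rearing conditions and make the ordinary comparison.

1. Tabulate the number of flies that passed the line and the number tested for each vial and age.
2. Plot each vial's trajectory, including its day-5 baseline.
3. Fit a binomial mixed model with diet, age and their interaction, plus a random effect for vial. You have six independent replicates per diet.
4. Report the interaction with its confidence interval, because it estimates the difference in rates of decline.
5. Report deaths alongside climbing, since losing weak flies can flatter the survivors' scores.

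A steeper fall on high sugar would support an effect of the adult diet.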